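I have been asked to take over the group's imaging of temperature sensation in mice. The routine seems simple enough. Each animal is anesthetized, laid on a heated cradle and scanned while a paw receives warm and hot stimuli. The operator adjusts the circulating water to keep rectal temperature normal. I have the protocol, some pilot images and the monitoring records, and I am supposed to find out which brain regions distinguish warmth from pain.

I first need to know what the skin experiences between stimuli. Heat escapes everywhere but is supplied only from below, so a normal core can coexist with a back around 35 °C and an underside in the painful mid-40s. My rectal records cannot reveal that, and the excess varies greatly between setups.

I will calibrate a thin optical probe in the magnet and place it beneath a mouse, right above the heating pipes. If it settles beyond roughly 39 °C, I will bring the enclosure to about core temperature so the floor can run cooler, then recheck.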